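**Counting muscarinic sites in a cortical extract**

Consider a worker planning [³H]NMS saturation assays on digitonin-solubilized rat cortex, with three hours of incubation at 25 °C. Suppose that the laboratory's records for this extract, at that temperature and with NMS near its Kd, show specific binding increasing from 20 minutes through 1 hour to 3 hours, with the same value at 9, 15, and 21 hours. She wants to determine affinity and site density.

Three hours is a suitable incubation, and the standard analysis applies. An early reading becomes misleading when binding passes through a maximum and later settles lower, as can happen with a solubilized muscarinic receptor. Neither a brief association curve nor a count of dissociation half-lives excludes that behavior. Here, however, the records already follow the same extract and ligand, at the same temperature, through 21 hours. The three-hour level persists, so no further timing experiment is needed and an overnight wait would add nothing.

The worker should prepare a series from about one-tenth to ten times the expected Kd, with a matching series containing excess atropine. After three hours at 25 °C, she separates bound ligand and subtracts the atropine values from the totals. She then fits specific binding, B, against free ligand concentration, L:

B = Bmax × L/(Kd + L)

Counting efficiency and the radioligand's specific activity convert Bmax from counts to moles. She should divide by the protein in each tube and report the resulting density of NMS sites together with Kd.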